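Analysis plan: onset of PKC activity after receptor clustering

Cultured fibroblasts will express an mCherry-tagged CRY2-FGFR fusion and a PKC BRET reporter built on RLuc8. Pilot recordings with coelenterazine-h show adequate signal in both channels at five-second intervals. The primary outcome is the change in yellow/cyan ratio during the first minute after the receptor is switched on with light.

Conventionally, CRY2 is excited near 450 nm and any ratio increase is scored as signaling. However, light around 440 nm can depress RLuc8's cyan output for up to two minutes, inflating our entire outcome window. We will therefore use one 100 ms pulse of narrowband 490 nm light, starting near 55 µW/cm² and confirming activation through mCherry redistribution. Because this setting is not established for our cells, responses will count only if identically illuminated cells containing sensor and substrate, but no CRY2, show a flat ratio.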